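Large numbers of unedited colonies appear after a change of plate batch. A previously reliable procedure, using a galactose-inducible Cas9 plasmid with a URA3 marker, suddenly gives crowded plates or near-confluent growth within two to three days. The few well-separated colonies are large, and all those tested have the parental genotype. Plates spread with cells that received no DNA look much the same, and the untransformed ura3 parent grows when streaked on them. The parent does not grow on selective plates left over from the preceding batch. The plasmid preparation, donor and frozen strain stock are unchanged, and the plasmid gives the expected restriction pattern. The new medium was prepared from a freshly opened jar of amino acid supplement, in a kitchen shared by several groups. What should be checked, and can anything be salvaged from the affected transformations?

The new plates almost certainly contain uracil, since the ura3 parent grows on them but not on the old batch. The likeliest source is the new jar being a complete supplement or the wrong dropout. Check its label, formulation and lot against the old one. If those are right, ask whether yeast extract, peptone or uracil went in, or whether the plates were mislabelled.

To settle it, pour two small batches differing only in the supplement, using a trusted uracil dropout in one. Streak the parent and a known URA3 strain on each. Parent growth only with the new jar convicts it, while growth on both points to another ingredient. Growth on neither suggests a mistake in that one preparation. Meanwhile, set the jar and plates aside and warn the other groups.

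Salvage is possible, because real transformants should be buried among the untransformed cells. Replica plate onto verified uracil dropout plates, or wash the cells off and plate dilutions. Use glucose to recover plasmid carriers, then restreak, induce on selective galactose and genotype. Without selection some will have lost the plasmid, and recovered clones may be siblings.

I would repeat the transformations in parallel, as that is often quicker and supplies fresh donor. From now on, streak the parent on each new batch before using it.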